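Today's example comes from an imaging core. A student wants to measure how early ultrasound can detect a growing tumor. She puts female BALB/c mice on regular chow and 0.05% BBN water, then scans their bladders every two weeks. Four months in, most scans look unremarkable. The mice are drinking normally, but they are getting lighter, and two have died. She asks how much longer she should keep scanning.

Tell her to finish around week 17 and look above the bladder. In BALB/c females on this regimen, the likeliest killer is invasive urothelial carcinoma of the renal pelvis or ureter. Most develop it by weeks 17–20, while few get bladder cancer, so waiting chiefly costs her animals. She should section both kidneys through the pelvis, both complete ureters, and the bladder, including those from dead mice. The evidence is thin, and diet can change the site, so let histology decide. If the wasting mice lack invasive tumors there, she must investigate other causes.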